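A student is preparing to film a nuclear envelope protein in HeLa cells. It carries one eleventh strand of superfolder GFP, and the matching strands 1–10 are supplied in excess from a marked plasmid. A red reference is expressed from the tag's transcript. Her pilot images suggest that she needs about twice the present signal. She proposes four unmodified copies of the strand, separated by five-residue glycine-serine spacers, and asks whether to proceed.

1. Where does the signal come from, and when does repetition disappoint?

Each accessible strand completes one fluorescent barrel. Native mNeonGreen3A repeats add little, probably because they stick together, so they need trimming and screening as arrays.

2. Does her strand need such changes?

No, it comes from superfolder GFP, whose native strand works well in spaced repeats. She should build the array as proposed.

3. Will it be bright enough?

She can expect roughly double or triple the signal, and can confirm this by comparing median green-to-red ratios for four copies and one in marker-positive cells.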